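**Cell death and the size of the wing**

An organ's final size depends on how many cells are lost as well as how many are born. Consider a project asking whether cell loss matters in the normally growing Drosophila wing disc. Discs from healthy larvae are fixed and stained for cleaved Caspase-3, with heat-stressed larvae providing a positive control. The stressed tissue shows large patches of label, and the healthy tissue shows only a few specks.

A quick verdict of "negligible death" would treat a possible limit of the antibody as a property of the wing. Bright patches after stress demonstrate detection of induced death only. In the larval eye disc, the same antibody can pass that test yet miss dying progenitors just ahead of the furrow, which anti-cleaved Dcp-1 may reveal. The evidence is slender, and normal eye discs are nearly blank with Dcp-1 in some hands. Neither outcome can be assumed for the wing, so compare the markers in your own material.

Divide unstressed sibling discs into two batches, because both antibodies come from rabbit. Stain one for Caspase-3 and the other for cleaved Dcp-1, beginning at 1:200. Collect confocal stacks and outline the same anatomical region on each maximum projection, since averaging over a whole disc dilutes local signal. Holding settings and threshold constant within each series, calculate:

Apoptotic index = positive pixels in the region / total pixels in the region.

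Report the marker and region with this value, which describes labeled area and gives no death rate. Two nearly blank stains establish only that little apoptosis was detected.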